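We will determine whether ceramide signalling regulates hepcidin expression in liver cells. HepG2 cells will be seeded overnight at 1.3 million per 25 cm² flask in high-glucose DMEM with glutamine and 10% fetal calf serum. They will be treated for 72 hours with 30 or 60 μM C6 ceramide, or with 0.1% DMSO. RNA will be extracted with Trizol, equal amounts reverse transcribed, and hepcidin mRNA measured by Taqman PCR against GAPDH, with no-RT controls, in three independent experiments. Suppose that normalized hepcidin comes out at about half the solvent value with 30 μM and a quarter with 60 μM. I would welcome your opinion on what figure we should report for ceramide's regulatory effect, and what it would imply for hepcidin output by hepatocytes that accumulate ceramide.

Your treated and solvent flasks will probably differ in much more than ceramide signalling by harvest. C6 ceramide at 30 to 60 μM commonly arrests and kills HepG2 cells within a day or two, even with serum present. After 72 hours, I would expect substantial loss, especially at 60 μM, leaving stressed survivors. Meanwhile, your controls start at about 52,000 cells per cm² and should grow into a dense culture. Both injury and density can alter liver-specific gene expression severalfold, enough to explain your entire result. Toxicity would also produce the dose dependence.

Equal RNA input and GAPDH normalization correct for the amount of material, but they cannot correct for its condition. GAPDH itself can shift with stress and crowding, and a twofold shift would account for the whole effect at 30 μM. Your no-RT controls and repeats would look fine throughout.

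I would therefore report no figure for ceramide's regulatory effect from this design. You can state that hepcidin/GAPDH was about 50% and 75% lower after 72 hours under probably cytotoxic conditions. That does not show that hepatocytes accumulating ceramide make less hepcidin, and an early response in healthy cells could even go the other way. Repeat at roughly 4, 8 and 24 hours, including lower doses, with measured viability, matched density, validated reference genes and dihydro-C6 ceramide as a control. To address output, raise endogenous ceramide, ideally in primary hepatocytes, and measure secreted hepcidin per viable cell.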